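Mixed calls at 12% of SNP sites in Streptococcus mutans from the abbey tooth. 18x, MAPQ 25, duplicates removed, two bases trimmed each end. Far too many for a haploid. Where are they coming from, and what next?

My best bet is reads from other oral streptococci mapping onto S. mutans, which MAPQ can't catch with a single reference. Plot the mixed sites by position, substitution type and allele fraction.

1. Cross-mapping gives clusters in conserved or mobile genes, with raised depth and edit distance. Remap competitively against oral streptococci, and mask rRNA, tRNA and mobile elements.
2. Residual damage gives mostly C/T and G/A calls near read ends. Trimming two bases only suits UDG-treated libraries, so otherwise trim 5-10 or use transversions.
3. Multiple strains give genome-wide sites at normal depth and similar allele fractions. Call the dominant strain if it's clear, but leave an even mixture out of trees.

Afterwards, require depth 5 and 90% agreement, setting the remaining mixed sites to N.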